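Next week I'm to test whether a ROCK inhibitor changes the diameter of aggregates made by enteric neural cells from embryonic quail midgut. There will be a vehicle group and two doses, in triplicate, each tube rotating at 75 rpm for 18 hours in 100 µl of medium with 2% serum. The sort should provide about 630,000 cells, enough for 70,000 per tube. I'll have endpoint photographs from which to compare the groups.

Using every cell would put me at 0.7 million cells/ml, which is a poor place to work. These cells give roughly the same diameter from 0.17 to 0.5 million, but across 0.67–1.0 million the aggregates get smaller and are much more numerous. I'd be spending extra cells on smaller aggregates, and uneven loading could look like a response to the drug.

I'll mix the sorted cells into one pool, count them and dispense 30,000 per tube, with a final volume of 100 µl including drug or vehicle. That gives 0.3 million cells/ml and takes 270,000 cells. Pooling also keeps composition equal, which matters because NCAM-high fractions form larger aggregates than NCAM-low fractions.

All nine tubes will share the rotator at 75 rpm, since a higher speed can raise diameter slightly. Each gets exactly 18 hours, as aggregates go on enlarging well beyond that. Then I'll photograph them, measure the round, well-defined ones and compare tube means across doses.

Why should crowding make them smaller? Perhaps many clusters start at once, use up the free cells and then fuse poorly. Formed aggregates do capture few new cells, though they still enlarge gradually. That fits the idea, but the explanation remains untested. Alternatively, crowded cells might deplete or acidify the medium and so survive or stick less well. I can rely on the size effect under these conditions, but I can't claim either cause.

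Does the answer change my setup? It doesn't. Whether the trouble is competition or spent medium, an equal start at 0.3 million cells/ml puts every group where diameter is insensitive to modest loading errors. I'll seed 30,000 cells per tube and use the remainder for additional replicates.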